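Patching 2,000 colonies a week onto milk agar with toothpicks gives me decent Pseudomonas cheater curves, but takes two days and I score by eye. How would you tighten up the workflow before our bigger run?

I'd drop most of the patching, spread dilutions directly onto milk agar and score from photographs. Aim for 30 to 50 colonies per 90 mm plate so that halos stay separate, which makes 2,000 colonies about 50 countable plates. Use glass beads and plate two or three dilutions until you know your densities. The main risk is a producer's halo hiding a neighbouring cheat, so read early, starting at about 16 to 24 hours for P. aeruginosa at 37°C and later for cooler-grown species. Patch only the ambiguous colonies.

Consistent plates make scoring much easier. Pour a measured 20 ml with 1.5 to 2% skim milk powder, sterilised separately, over a nutrient base such as quarter-strength LB so that cheats can grow unaided. Include the ancestor and a known protease-negative strain in every batch.

Photograph plates with lids off against a black background, with fixed lighting, distance and exposure. A phone on a stand is enough. In Fiji, measure colony and halo diameters, and set thresholds for negative, reduced and full clearing from your controls before the run. Even clicking through coded images by hand gives you blind scoring and a permanent record.

Before switching, test mixtures of roughly 10%, 50% and 90% cheats by both methods, and patch a couple of hundred directly scored colonies to check the calls. If halos merge too much, pick into 96-well plates, grow overnight and stamp onto rectangular milk plates with a pin replicator, using alternate wells if needed. You still have to pick, but it's the better route when you also want frozen clones or several phenotypes.

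If this is P. aeruginosa evolving on casein, halos will miss rpoS mutants, which clear milk normally but cheat on a secreted aminopeptidase. Stamp some late halo formers onto ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate, where rpoS mutants barely grow in 24 hours. This is a proxy, so include ancestor and rpoS controls, especially outside PAO1, and check a few positives and negatives by sequencing and growth alone on casein. If mutants turn up, make this plate routine.

For the bigger run, spend the time saved on more replicate populations. A hundred colonies per sample gives you at worst about ten percentage points either way, and halving that takes four times as many. Freeze every sample in glycerol so you can count the interesting time points more deeply later.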